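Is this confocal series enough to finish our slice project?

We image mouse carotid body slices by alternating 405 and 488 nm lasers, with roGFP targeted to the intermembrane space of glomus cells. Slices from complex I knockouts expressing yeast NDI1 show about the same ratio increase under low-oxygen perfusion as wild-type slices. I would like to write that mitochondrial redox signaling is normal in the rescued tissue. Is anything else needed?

NDI1 faces the matrix, and it can reverse the hypoxic ROS response there while the intermembrane response looks ordinary. Slices and lasers do not remove that ambiguity, because peroxide made inside may diffuse out to your sensor.

You need another series with matrix roGFP, free of any additional GFP reporter. Follow the same glomus cells through baseline, hypoxia and reoxygenation at fixed laser settings. Subtract background, calculate F405/F488, and take the hypoxic ratio minus the baseline ratio. After recovery, verify responsiveness with 0.1 mM hydrogen peroxide.

The sign matters most. Expect a decrease in ordinary wild type and unrescued knockouts, but an increase wherever NDI1 is expressed, even alongside working complex I. Your reference slices must therefore lack NDI1. A hypoxic NADH rise that persists in 1 µM rotenone will support NDI1 as the active enzyme.

This expectation rests on limited evidence, and slices have oxygen gradients, so check it at matched depths. If the signs differ, write that the response is rescued but its ROS compartmentalization has changed.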